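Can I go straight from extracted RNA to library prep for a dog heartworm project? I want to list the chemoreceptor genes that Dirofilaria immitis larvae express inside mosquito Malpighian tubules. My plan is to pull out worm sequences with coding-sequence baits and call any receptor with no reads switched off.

You could call weakly expressed receptors silent. In the related Brugia malayi, total RNA capture retains abundant rRNA and needs roughly two to six times the sequencing of capture after poly(A) selection.

Labs get differing results, so lightly sequence a total RNA capture of your least infected sample. Map to both genomes together, retaining multimappers and excluding rRNA-overlapping genes from coding counts. If adequate coding depth is affordable, keep your protocol. If rRNA swamps it, try a poly(A)-selected aliquot, and switch if that gives better coding yield.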